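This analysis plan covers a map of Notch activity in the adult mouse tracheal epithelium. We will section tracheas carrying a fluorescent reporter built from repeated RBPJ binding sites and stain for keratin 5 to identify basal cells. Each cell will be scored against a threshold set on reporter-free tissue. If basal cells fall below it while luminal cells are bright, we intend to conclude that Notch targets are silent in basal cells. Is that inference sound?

The inference needs an independent test, because a threshold establishes only whether this reporter is detectable. In the young adult fly midgut, stem cells that are blank for the standard synthetic reporter still express Notch targets weakly and in a Notch-dependent way. That makes missed expression a risk in the trachea, although it does not show that it occurs there.

The analysis will therefore proceed as follows.

1. Cells below threshold will be recorded as reporter-negative.
2. We will examine an endogenous Notch target, or a second reporter, in keratin 5-positive cells with and without Notch function. We will verify that the loss of function is effective.
3. Imaging settings will be identical across conditions and background controls. We will include basal cells away from bright neighbours to exclude spillover.
4. A faint signal that disappears without Notch will be reported as Notch-dependent expression, with no inference about signalling strength or timing. A signal that persists will not count as Notch activity.

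Until that comparison is complete, the map will say "reporter-negative" and make no claim of silence.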